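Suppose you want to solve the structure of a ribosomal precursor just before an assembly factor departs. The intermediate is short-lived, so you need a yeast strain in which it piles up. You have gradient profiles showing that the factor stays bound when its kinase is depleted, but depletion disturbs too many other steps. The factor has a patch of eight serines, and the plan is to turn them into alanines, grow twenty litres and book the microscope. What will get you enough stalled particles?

Choosing the strain matters most. Eight substitutions may weaken binding until the factor leaves without any phosphate, and then your intermediate never accumulates. A smaller change can leave it stuck. So build the kinase-consensus subset, overlapping pairs within it and the eight-site mutant together. Run gradients beside wild type, and scale up the strain with the most retained factor and stalled maturation. Now, this reversal rests on one protein, and the loosening is an inference. You can check it by seeing whether your eight-site mutant comes off particles at lower salt.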